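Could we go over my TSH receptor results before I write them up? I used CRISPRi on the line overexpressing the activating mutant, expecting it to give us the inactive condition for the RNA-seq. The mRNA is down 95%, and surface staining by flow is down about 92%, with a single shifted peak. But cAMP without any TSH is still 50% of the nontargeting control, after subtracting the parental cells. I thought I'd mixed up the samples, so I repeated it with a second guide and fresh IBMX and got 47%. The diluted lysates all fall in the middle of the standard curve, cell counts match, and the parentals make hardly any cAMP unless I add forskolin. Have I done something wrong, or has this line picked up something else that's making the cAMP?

I doubt you've done anything wrong, and the remaining mutant receptor is probably making the cAMP. Signaling saturates in overexpressing lines, so 8% of a large amount of active receptor can give half the output. Two guides agreeing, a single flow peak and your assay checks make a technical error or an escaping subpopulation unlikely.

To confirm it, treat the knockdown cells with a TSHR inverse agonist such as ANTAG3, alongside nontargeting and parental cells. A fall toward parental levels implicates the receptor, though no effect is inconclusive because some mutants respond poorly. The firmer test is to knock out the transgene. Only if cAMP stayed high with the receptor gone would I look for an acquired change, such as in Gs.

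For the RNA-seq, this isn't an inactive condition, since the remaining cAMP could sustain much of the CREB response. IBMX does exaggerate accumulation, so check cAMP and a target such as NR4A1 without it, under your harvest conditions. I'd use the knockout as the inactive condition, or both guides together plus inverse agonist if that reaches baseline, with a compound-treated parental control. Parentals are a useful reference but bring clonal differences.

You can write this up now as roughly 92% less surface receptor giving about 50% less basal cAMP, consistent with receptor reserve.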